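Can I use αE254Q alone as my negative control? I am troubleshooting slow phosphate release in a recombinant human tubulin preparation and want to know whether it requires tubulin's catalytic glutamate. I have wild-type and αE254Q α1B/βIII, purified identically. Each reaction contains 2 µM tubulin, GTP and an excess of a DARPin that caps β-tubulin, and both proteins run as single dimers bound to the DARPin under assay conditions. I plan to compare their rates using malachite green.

The known distortions of αE254Q are properties of assembled microtubules, where a small perturbation is repeated at every dimer and probably amplified. They matter when the polymer stands in for the GTP cap. Pure Q then grows and nucleates too fast, curves and shows about half the expansion of the best mimic. For that job, you would start with 20% Q and 80% αE254N, tune to wild-type growth speed and validate on other properties.

Your tubulin remains as single, DARPin-bound dimers. There is no lattice to distort and no growth speed to match, so pure Q is the right control. Go ahead as planned.

1. Exchange both proteins into the same phosphate-free buffer and match their concentrations.
2. Add the same excess of DARPin to each before warming. Prepare blanks containing GTP alone, DARPin with GTP, and each tubulin without added GTP.
3. Start the reactions from one fresh GTP stock and hold them at the same temperature.
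4. Quench aliquots at several times. Keep color development time constant, because GTP slowly breaks down in the acidic reagent.
5. Convert absorbance to phosphate with standards made in your assay buffer.
6. Fit the initial linear slopes, subtract the slope for DARPin with GTP, and divide by tubulin concentration. Use the other blanks to locate any background phosphate.
7. Repeat with independent purifications, since contamination can differ between batches.

A reproducibly lower rate with Q would point to a contribution from αE254. Equal rates would mean that the release does not need this residue, making a copurifying enzyme worth checking. That outcome would be unsurprising, because αE254 normally acts on the GTP of a neighboring dimer, a contact your DARPin blocks.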